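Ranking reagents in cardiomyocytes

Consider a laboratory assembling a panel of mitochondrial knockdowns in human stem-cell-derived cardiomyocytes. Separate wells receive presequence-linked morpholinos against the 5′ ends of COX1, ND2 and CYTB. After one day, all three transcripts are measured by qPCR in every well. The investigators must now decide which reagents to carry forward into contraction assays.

Rank reagents by labeling newly synthesized proteins under emetine, because RNA responses differ among targets. An unchanged transcript may be fully silenced, while non-cleaving COX1 blockade can promptly remove much of that message in human cultures. Neither internal-site morpholinos nor silencing in isolated mitochondria produces this depletion.

Diminished translation is the tentative cause; however, laboratories report unexplained decreases, increases and stable COX1 mRNA with ribosome inhibitors. Cardiomyocytes therefore require their own check. Quantify each target within 48 hours against nuclear and untargeted mitochondrial references, alongside an internal-site control.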